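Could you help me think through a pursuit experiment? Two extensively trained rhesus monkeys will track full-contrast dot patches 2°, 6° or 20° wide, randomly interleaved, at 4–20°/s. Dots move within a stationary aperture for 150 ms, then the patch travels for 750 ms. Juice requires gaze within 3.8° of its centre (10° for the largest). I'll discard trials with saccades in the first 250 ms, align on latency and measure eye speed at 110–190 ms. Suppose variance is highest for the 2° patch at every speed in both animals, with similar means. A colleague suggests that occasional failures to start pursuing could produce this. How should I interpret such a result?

I start by recalling that this kind of analysis grew up around small, bright spots tracked by practised monkeys. It relies on nearly every trial containing a prompt response with a detectable onset. Does a 2° patch have that property? It is the most spot-like of these targets, it is at full contrast, and the animals are extensively trained, so I expect it does.

Still, I should size up the colleague's idea. If a fraction p of trials has zero speed and the rest average m, the added variance is p(1−p)m². A 2% failure rate would lower the mean by only 2% while contributing a standard deviation of about 14% of m. Similar means therefore cannot dismiss it. But those failures would have to survive the analysis. A trial without pursuit has no onset to align on, and an early catch-up saccade also removes it. Flat traces would get through only if the algorithm assigned them a latency anyway, and late starts are largely corrected by alignment.

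I also wonder whether the reward window permits idling. At 4°/s, the patch travels only 3°, so a stationary eye could stay within 3.8°. At 20°/s it travels 15°, and interleaving prevents the monkey from knowing beforehand which trial is coming. The window is also more forgiving for the largest patch. Strategic idling is thus a poor explanation for an effect specific to the smallest patch at every speed in both animals.

I would interpret the result as greater trial-to-trial variability in initiated pursuit for the small patch, with failures to start an unlikely cause. The existing traces can confirm this: I expect a broader single distribution of eye speeds, without a separate cluster near zero. Less spatial pooling of motion signals is a plausible explanation, although these data alone do not separate sensory noise from variability in visuomotor gain.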